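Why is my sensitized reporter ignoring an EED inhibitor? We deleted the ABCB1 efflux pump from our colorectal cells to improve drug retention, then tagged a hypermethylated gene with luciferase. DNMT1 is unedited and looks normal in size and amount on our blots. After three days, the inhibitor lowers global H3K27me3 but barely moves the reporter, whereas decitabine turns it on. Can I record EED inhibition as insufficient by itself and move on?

You can. A large response to EED inhibition alone would be plausible if you had sensitized the cells by leaving them only a little truncated DNMT1. That change can weaken silencing even while the promoter stays methylated, possibly through lost scaffolding of repressors.

Your blots show that DNMT1 is intact, so the ordinary interpretation holds: this methylated gene needs demethylation first. The H3K27me3 drop confirms that the inhibitor worked, and decitabine confirms that the reporter can respond. Report the treated-to-vehicle ratio with the dose and exposure time, and carry on.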